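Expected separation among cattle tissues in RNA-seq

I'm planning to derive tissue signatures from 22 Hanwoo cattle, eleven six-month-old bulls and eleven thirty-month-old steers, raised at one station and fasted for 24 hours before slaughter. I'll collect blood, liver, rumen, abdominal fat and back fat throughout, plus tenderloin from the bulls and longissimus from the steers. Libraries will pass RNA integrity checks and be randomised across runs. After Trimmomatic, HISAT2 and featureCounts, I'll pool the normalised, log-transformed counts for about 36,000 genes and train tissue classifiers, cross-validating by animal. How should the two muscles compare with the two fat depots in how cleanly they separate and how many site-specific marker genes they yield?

The muscles will probably separate at least as cleanly as the fat depots, and may yield more apparent markers, but you won't be able to call those markers site-specific.

Every tenderloin comes from a six-month-old bull and every longissimus from a thirty-month-old steer, so muscle site is completely confounded with age and castration. Two years of growth, androgen loss and heavy Hanwoo marbling should change growth, fibre-type and adipocyte transcripts enough to rival or exceed the anatomical difference. Cross-validating by animal won't expose this, because every held-out animal carries the same confounding, and a model of the muscle samples can't separate group from site.

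Both fat depots come from all 22 animals, so their paired comparison gives real depot markers, although age adds scatter within each depot and their shared adipocyte programme may cause some misclassification.

Collect both muscles from every animal, and model site with animal as a blocking factor. Otherwise, merge them into one skeletal muscle class.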